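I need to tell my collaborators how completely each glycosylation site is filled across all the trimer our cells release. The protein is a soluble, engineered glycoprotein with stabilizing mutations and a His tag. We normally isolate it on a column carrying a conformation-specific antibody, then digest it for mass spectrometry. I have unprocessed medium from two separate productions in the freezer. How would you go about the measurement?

Purify half of each harvest on nickel resin, isolate the trimer by size exclusion, and give your collaborators the occupancies from that material. Your antibody selects a subpopulation, which can inflate occupancy by 20 percentage points or more, even in stabilized proteins and far from the epitope.

Confirm trimer size on a native gel, then divide each site's glycosylated signal by its glycosylated plus unglycosylated signal. Evidence for the bias is limited, so analyze the other halves after antibody purification and see whether any site's shift exceeds the variation between productions.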